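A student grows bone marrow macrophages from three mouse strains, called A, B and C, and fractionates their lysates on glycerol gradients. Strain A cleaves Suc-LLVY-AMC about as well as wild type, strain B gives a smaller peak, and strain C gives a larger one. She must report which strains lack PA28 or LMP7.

**Does strain A necessarily have both proteins?**

No. Gradient activity can survive PA28α/β loss almost intact, and β5 can substitute for LMP7.

**Which strain could lack LMP7?**

Any of them could. Decreased, similar and increased cleavage have all been described, and the disagreement remains unexplained.

**How should she decide?**

She should blot all three for PA28β and LMP7 alongside wild type and read the answer from the bands. Because findings vary among labs, she should also put both known knockouts through her own gradients to learn whether, and which way, activity shifts.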